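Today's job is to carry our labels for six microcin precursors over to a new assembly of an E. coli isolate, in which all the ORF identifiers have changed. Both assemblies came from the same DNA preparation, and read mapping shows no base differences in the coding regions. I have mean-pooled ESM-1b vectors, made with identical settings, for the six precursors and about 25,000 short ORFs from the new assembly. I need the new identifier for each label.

The coding sequences are unchanged, so each target is an exact copy of its query. Cosine can lose highly divergent relatives in a genome-sized pool, and for those I'd use Manhattan distance on raw vectors, with a positive control because labs' results vary. Here there is no divergence. Identical sequences give the same vector, so their cosine similarity is 1 apart from rounding, the highest possible score. I'll run our usual cosine lookup, take each top hit, confirm that the amino acids match and transfer the labels.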